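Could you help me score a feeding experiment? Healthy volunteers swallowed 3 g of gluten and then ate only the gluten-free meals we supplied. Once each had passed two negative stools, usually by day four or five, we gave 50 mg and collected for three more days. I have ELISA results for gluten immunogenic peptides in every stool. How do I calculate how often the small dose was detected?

After a gram-scale dose, stool peptides can reappear following several negative days, even a week or more later, at concentrations resembling a fresh small dose. Your two negatives therefore do not establish washout.

Time each positive from both doses. Allow 0.5–3 days for 50 mg and 0.5 to at least 8 days for the large dose, although these windows rest on little evidence. Mark positives inside both "indeterminate, possible carryover". Your windows overlap throughout, so report that this design cannot isolate the small dose. Next time, give it first, after two gluten-free weeks and negative stools.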